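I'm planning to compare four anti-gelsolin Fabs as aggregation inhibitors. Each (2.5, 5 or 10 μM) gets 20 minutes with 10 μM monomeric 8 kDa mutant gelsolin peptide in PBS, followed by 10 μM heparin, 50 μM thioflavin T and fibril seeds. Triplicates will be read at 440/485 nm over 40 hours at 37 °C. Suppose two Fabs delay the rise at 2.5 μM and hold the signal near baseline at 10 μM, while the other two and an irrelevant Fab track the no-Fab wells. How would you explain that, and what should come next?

Let's go around the well and ask what else could lower the signal. The PBS, plate, seeds and preincubation are shared, and the three inactive Fabs argue against generic effects of added protein, such as coating the plastic, or of a common storage buffer. Any artefact must be peculiar to two Fabs.

Could they interfere with thioflavin T? We have twentyfold more dye than Fab at 2.5 μM and fivefold more at 10 μM, so they can hardly mop it up. They might mask dye sites on fibrils, but that, like quenching, would mainly lower the amplitude. To mimic both a delay and near-total suppression, they would have to hide new fibrils almost completely while leaving growth untouched, which is much less likely than inhibition.

Heparin promotes aggregation, but it can also bind a positively charged Fab. However, we see a delay with four heparin chains per Fab, each long enough to offer several binding sites, so heparin depletion is a poor explanation.

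Our best reading is that two Fabs inhibit aggregation in a dose-dependent way, probably by covering a segment needed for assembly, while the other two bind elsewhere or too weakly. The delay at one Fab per four peptides could reflect capping of seeds or partial monomer sequestration, and equimolar suppression fits either. Next we should examine endpoint samples by electron microscopy and pelleting, expecting fewer fibrils and more soluble peptide. Then we can map the epitopes, compare binding to monomer and fibrils, and vary the seed dose to identify the blocked step.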